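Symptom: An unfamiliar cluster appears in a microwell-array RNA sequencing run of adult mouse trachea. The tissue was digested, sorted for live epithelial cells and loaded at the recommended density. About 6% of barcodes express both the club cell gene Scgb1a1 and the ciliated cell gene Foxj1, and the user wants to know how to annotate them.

Tightly joined neighbors can survive digestion and sorting, then settle into one well. Estimated doublet rates can reach roughly 30%, and the array's quoted rate, which counts only chance pairings, cannot exclude them. Before annotating, average normalized expression within club cells and within ciliated cells, then average the two profiles. Suspect doublets if the cluster's mean correlates with this mixture at 0.99 or above, and better than with either parent. Remove it if it also has higher counts than both parents, no markers of its own and concentrated DoubletFinder calls.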